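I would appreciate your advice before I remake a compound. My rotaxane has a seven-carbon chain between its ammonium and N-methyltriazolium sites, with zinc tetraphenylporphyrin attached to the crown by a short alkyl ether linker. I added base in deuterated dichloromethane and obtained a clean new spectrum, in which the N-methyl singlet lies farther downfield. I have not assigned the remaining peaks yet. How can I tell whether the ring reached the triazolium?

Most people would first compare that singlet with a simple shuttle's, expect an upfield move, and conclude that switching failed. With a flexibly attached porphyrin, however, you should expect it to go downfield by around 0.6 ppm.

Even a short linker can form a turn. Your protonated dication is likely the more compact state, with the porphyrin lying near the free triazolium and shielding its methyl. When the crown takes over that site, the molecule opens up, and the crown's shielding does not make up for the loss.

Start by assigning the triazolium C–H and the CH₂ next to it, which should have moved downfield by about 1.5 and 0.7 ppm. Then find the methylenes on either side of the ammonium, which should be about 1.2 ppm upfield. If these match, the ring has arrived and you need not remake anything.

Finally, deprotonate a version without the porphyrin and see whether its methyl goes upfield. That control is worthwhile because direct experimental evidence for the fold is limited.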